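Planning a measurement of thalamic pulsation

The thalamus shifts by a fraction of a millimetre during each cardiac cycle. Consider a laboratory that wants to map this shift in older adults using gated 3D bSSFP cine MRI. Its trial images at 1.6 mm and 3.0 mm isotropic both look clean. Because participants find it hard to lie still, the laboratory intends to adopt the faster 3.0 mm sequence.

The laboratory should choose 1.6 mm for everyone. One might expect a coarse scan to give a conservative estimate, but phase-based optical flow effectively divides temporal phase change by spatial phase gradient, both derived from image intensity. Blurring need not reduce that ratio. Beyond about 1.8 mm, displacement can be overstated, and matching matrices and physical smoothing does not prevent this. Partial volume is the suspected cause, although support is only qualitative. Repeated scans of one person at both resolutions let a laboratory check the effect against its own repeatability.

For the analysis, decompose identically padded frames with a complex steerable pyramid of six orientations, yielding amplitude A and phase φ. Concatenate five copies of the cycle and filter the phase changes Δφ to the first four heart rate harmonics. Displacement is the u that minimizes Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels, and a Gaussian neighbourhood W. Begin with σ = 6 mm, widen it until the field stabilizes, and then hold it fixed. Exclude structures moving over 1.5 voxels, and express the remainder in millimetres of apparent displacement.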